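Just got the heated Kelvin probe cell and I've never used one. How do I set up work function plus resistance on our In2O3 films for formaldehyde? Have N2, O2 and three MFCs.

Set it up to record contact potential difference (CPD) and resistance together in synthetic air at constant flow. Use one MFC for N2, one for O2 and the third for formaldehyde, ideally from a certified cylinder in N2. At 200 sccm total, hold O2 at 40 sccm and split the remainder. With a 20 ppm cylinder, 5 to 50 sccm gives 0.5 to 5 ppm. A heated permeation tube is a good alternative for lower levels. Avoid formalin, which adds water and methanol. Use short PTFE or PFA lines and vent to a hood, since formaldehyde is sticky and carcinogenic.

Practice first at room temperature on gold and aluminum to establish the sign convention, as gold has the higher work function. Then mount the film, ground one electrode to the probe's sample ground, and position the tip over oxide only, typically 0.2 to 1 mm away. Heat with the tip retracted, because expansion closes the gap. Start at your usual sensing temperature, or 200 to 250 °C, within the cell's rating, and let it settle overnight.

Measure resistance with a small constant bias, around 0.1 V. That bias shifts the potential under the tip, so compare CPD with it on and off, and alternate the readings if needed. Briefly switch the heater off too: an instant CPD jump means electrical pickup, so check grounding and shielding.

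Once drift is down to a few mV per hour, try 30 minute exposures with an hour of recovery. Resistance should fall. If grain boundary barriers control conduction, the band bending change is kT ln(R/R₀), with R₀ measured in air. Subtract that from the work function change to get the electron affinity change.

Run the same sequence on a gold sample as a blank, since the tip can respond to gas too, though a gold tip's response may partly cancel against it. Repeat your first concentration at the end, because fresh tubing often swallows part of the first pulse.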